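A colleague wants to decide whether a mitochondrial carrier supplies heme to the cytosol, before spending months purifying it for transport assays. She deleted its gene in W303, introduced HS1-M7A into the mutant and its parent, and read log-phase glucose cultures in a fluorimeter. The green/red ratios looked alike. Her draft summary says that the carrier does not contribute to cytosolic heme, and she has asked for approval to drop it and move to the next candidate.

The detail that stands out is M7A being used in W303. This strain has functional Hap1, which keeps free heme low, apparently in large part through cytosolic catalase removing the peroxide that mobilizes heme. M7A is usually close to empty there. Its reputation for sitting at 20-50% comes from S288C derivatives with a transposon in HAP1. If the parent is already at the sensor's floor, a mutant with far less heme will look the same. The carrier cannot yet be dropped, and I would ask for the following work.

1. Confirm that parent and mutant have the same functional HAP1 allele.

2. Put HS1 into both. It is saturated in Hap1-defective yeast, but should be around 70% full in this parent, leaving room for a decrease.

3. Calibrate each sensor in each strain. Take R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells. For an eGFP/mKATE2 ratio R, occupancy is (R − R_empty)/(R_full − R_empty).

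4. Compare both sensors in the untreated parent, and use whichever has a downward range most clearly larger than replicate scatter. The W303 baseline comes from few cultures, the case for HS1 is inferred from that baseline, and M7A sometimes starts considerably higher.

5. Accept a few percent on M7A as healthy if HS1 is substantially loaded. If occupancy is surprisingly high, consider peroxide and assay catalase.

6. Repeat the mutant comparison and report occupancy. Measure total heme too, since it need not follow the free pool.

7. If she goes on to time heme delivery, keep HAP1 matched, because losing Hap1 itself slows arrival in the cytosol and nucleus.

A clear fall in HS1 occupancy would be a reason to pursue the carrier, though it would not prove transport. An unchanged reading counts against a contribution under these conditions only once the sensor is shown to have room to fall.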